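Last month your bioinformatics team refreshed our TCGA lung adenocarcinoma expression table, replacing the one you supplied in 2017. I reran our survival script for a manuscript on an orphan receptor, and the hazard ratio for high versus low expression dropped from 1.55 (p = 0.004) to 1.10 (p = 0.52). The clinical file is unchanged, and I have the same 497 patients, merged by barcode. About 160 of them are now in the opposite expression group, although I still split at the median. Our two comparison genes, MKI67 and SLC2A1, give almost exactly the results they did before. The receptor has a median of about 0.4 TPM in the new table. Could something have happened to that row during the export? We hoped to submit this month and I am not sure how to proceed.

The row is probably fine. My best bet is that the two tables used different quantification pipelines. A 2017 table likely came from RSEM or HTSeq, whereas GDC now uses STAR counts with GENCODE v36. At 0.4 TPM, changes in the gene model or the handling of ambiguous reads can reshuffle patients, while abundant genes like MKI67 and SLC2A1 barely move.

To exclude an export or identifier error, check that the receptor's gene ID refers to the same locus in both tables, then compare five patients with their original GDC files. Also confirm that your merge selects the same primary tumor aliquots. If those agree, we should compare the two annotations for altered exons, overlapping genes and close paralogs.

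Meanwhile, plot old against new values, calculate their correlation and look at the raw counts. Fit a Cox model to each version using continuous log expression, scaled per standard deviation within the same patients and adjusted for stage, age and sex. Compare hazard ratios and confidence intervals, since losing significance does not itself show that they differ. If the estimates agree, the median split was the fragile part, and you can report the continuous result. Either way, give both estimates, their pipelines, the correlation and the fraction who changed groups.

If they still disagree, I would not submit the 1.55 alone. Use the current data as primary, though newer is not necessarily more accurate, and describe the finding as sensitive to processing. Then try an independent cohort such as GSE31210 or GSE72094, provided the probe detects the receptor. That is feasible this month. Without replication, drop or soften the prognostic claim.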